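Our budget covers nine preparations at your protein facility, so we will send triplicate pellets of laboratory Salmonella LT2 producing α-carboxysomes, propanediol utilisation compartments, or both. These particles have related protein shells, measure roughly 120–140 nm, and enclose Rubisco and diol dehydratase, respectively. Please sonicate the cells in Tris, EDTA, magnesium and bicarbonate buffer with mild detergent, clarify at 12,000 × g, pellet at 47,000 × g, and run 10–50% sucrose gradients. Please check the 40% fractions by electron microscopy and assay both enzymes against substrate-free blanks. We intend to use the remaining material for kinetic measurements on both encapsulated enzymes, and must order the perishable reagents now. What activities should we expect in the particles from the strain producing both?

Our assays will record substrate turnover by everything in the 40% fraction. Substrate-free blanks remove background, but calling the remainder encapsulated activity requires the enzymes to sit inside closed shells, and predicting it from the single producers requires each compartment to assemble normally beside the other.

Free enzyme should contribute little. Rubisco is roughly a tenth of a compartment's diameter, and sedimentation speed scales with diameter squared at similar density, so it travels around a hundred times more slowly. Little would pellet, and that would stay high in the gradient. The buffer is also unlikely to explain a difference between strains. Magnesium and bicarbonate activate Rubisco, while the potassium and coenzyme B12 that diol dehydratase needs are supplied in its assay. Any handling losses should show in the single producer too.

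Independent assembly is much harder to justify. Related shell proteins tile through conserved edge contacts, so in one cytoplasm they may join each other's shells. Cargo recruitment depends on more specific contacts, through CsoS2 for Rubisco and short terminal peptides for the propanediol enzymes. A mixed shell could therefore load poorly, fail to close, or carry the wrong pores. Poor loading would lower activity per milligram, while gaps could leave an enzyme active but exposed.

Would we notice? We could judge that only if both kinds of particle reach the fraction we examine. We have just one procedure for both, and similar diameter does not guarantee similar behaviour during lysis and pelleting.

Reasoning stops at that doubt, and the answer comes from what has been observed experimentally. Sonication in this buffer followed by sucrose gradients tends to deliver Rubisco without detectable dehydratase. Active propanediol compartments remain recoverable from the same cells by their own method. Shells do mix, but cargoes stay largely separate, and the selectivity is unexplained.

We should therefore expect Rubisco and little or no dehydratase. I am fairly confident for this host, although the evidence is slim. Before ordering for both enzymes, we should reassign six of our nine preparations to split dual-producer pellets. Half of each would follow this protocol, and half the standard propanediol compartment protocol, using lysozyme and B-PER II in high-salt buffer and pelleting at 20,000 × g. We should measure both activities in each product and confirm intact shells by microscopy.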